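A protein chemist would expect overnight digestion to be thorough. For protein aggregated on beads, however, a night at room temperature reveals fewer proteins than a short, hot protocol, possibly because the aggregates remain closed to the enzyme. The recovered peptides look excellently digested, but say nothing about what stayed behind.

In general, a method can perform well on what it reaches while omitting what it cannot reach.

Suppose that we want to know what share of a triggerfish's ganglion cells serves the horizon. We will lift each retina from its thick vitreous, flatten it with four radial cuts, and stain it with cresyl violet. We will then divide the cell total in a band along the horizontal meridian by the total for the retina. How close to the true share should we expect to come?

The dye, like the enzyme, needs access, and leftover gel can deny it as the aggregate may. Crisp peripheral cells resemble the well-digested peptides in vouching only for themselves. If the losses were uniform they would cancel in the ratio, but vitreous in these fish can be hardest to detach along the meridian. The share is therefore liable to be too small.

Weak staining there can probably turn an unbroken streak into patches, with a peak a half to a third of its real height. The remedy is dissection, and the chemist's heat has no counterpart. Clear away the gel, sparing the cell layer, and check the central band twice. Calculate the share only from retinas in which band and periphery stain equally well.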